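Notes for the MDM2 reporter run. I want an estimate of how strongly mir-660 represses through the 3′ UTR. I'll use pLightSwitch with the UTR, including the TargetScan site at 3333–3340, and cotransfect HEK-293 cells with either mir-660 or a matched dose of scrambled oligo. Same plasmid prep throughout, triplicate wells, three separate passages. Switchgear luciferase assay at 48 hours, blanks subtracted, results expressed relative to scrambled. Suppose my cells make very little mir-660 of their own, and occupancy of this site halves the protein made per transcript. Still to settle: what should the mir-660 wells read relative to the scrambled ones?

Let's start with what this assay was built for: easily transfected cells with working Argonaute machinery, little of the microRNA being tested, and a reporter whose output follows its UTR. HEK-293 cells supply the first two, and we're assuming the third. The scrambled wells therefore give us an essentially unrepressed baseline. Mimic and plasmid also tend to enter the same cells, so untransfected cells don't dilute the effect, and the short-lived luciferase should reflect repression well before 48 hours.

We also rely on the mimic leaving everything else alone, which matters because LightSwitch has no built-in second luciferase. Could mir-660 dim the signal through the vector or through cell health? The obvious route is that it lowers endogenous MDM2, releasing p53 and slowing growth. But HEK-293 cells carry adenoviral E1B, which already restrains p53, so that route is blunted. A strong chance seed match in the short luciferase sequence is unlikely, and the matched scrambled dose covers general oligo burden. To mimic the whole effect, these routes would have to remove half the signal, and we have no particular reason to expect that.

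Finally, the method works most simply with short UTRs, whereas our site is over three kilobases in. If some transcripts were polyadenylated upstream, they would escape. As a rough illustration, if a fifth of the baseline signal escaped, we would read 0.6 instead of 0.5. Incomplete occupancy would act the same way, though a normal mimic dose should come close to saturation. Nothing here suggests that most transcripts would escape.

So we should expect the mir-660 wells to read about 0.5 relative to scrambled, or roughly twofold repression, perhaps nearer 0.6 if occupancy is incomplete. The run is suitable as planned. If we later want to assign the effect to positions 3333–3340 specifically, a seed-mutant reporter should return towards 1.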